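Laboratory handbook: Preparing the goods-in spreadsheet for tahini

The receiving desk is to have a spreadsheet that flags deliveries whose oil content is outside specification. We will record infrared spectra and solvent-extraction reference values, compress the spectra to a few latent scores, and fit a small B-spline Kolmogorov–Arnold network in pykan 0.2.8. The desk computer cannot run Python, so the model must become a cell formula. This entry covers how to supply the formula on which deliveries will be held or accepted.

One seeded run is not enough. On tahini spectra, pykan's symbolic conversion can return anything from an excellent formula to a worthless one on identical reruns, although the network's score repeats. That score therefore cannot vouch for the spreadsheet.

1. Separate calibration, validation and test samples, and lock away the test set. Choosing among formulas uses up the independence of the validation data.
2. Schedule the full pipeline at ten seeds, with about six repeats at three of them. One seed can be steady while another is erratic.
3. In each run, pass the whole calibration set through the network, convert, and refit the constants for 200 steps without the sparsity penalty. The pass and refit together add a few hundredths to typical R², though occasional failures remain. The pass alone does not help.
4. Save every formula immediately, because rerunning may not bring it back.
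5. Calculate each formula's validation R² against the extraction values. Also calculate its fidelity, 1 − Σ(e − n)²/Σ(n − mean(n))², with e the formula's predictions and n the network's. This shows how much of the network survived conversion.
6. Discard formulas with fidelity below 0.5, and rank the rest by accuracy. The cutoff only removes catastrophes, and even a faithful formula can lose about 0.1 in R².
7. Record the within-seed and between-seed spreads separately, with failure counts, since pooling hides whether a seed repeats. If your preferred formula's seed has no repeats yet, add them.
8. Where repeats disagree, first try converting from one checkpoint with every random generator reset. This may help if stray random state is responsible.
9. Fix your choice, then open the test set for an unbiased estimate of its error.
10. Paste that saved formula and its preprocessing into the spreadsheet. Converted formulas can stray from their networks on new lots or seasons, so have the lab recheck fidelity on those before the desk acts on a flag.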